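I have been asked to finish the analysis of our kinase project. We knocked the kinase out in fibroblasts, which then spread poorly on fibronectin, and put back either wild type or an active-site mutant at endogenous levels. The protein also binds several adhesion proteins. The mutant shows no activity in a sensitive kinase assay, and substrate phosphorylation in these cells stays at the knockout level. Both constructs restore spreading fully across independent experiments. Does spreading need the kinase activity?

An inactive mutant is hard to interpret when it fails to rescue, because the substitution may have disturbed conformation or partner binding along with catalysis. In that case I would need to disable the enzyme by other routes. But our mutant rescues, so whatever spreading needs has survived the substitution. Its inactivity was checked in these cells, and there is no endogenous kinase to cover for it. I will present the ordinary comparison of empty vector, wild type and mutant, and write that kinase activity appears dispensable for spreading under these conditions.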